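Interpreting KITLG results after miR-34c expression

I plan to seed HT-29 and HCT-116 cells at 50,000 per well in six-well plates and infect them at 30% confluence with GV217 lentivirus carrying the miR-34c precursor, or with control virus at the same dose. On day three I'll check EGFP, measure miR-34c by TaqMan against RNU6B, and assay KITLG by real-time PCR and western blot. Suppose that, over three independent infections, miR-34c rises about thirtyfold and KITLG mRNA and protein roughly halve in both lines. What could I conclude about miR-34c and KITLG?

You could conclude that raising miR-34c lowers KITLG mRNA and protein by about half in both colorectal cancer lines, supporting miR-34c as a negative regulator of KITLG.

The effect repeats across three infections, two cell lines and two kinds of measurement, while the matched control virus accounts for infection and EGFP expression. The parallel fall in message and protein fits microRNA-driven transcript decay, and a twofold reduction is a reasonable size for such an effect.

An overexpressed precursor can compete with other microRNAs for processing and Argonaute loading, but that is an unlikely explanation here. miR-34c is generally scarce in colorectal cancer cells, so a thirtyfold rise should still occupy only a modest share of that machinery. Saturation would also weaken repression by other microRNAs, tending to raise their targets, whereas KITLG falls.

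If you want to go further and call KITLG a direct target, test whether miR-34c represses a KITLG 3′UTR reporter and whether mutating the predicted seed site abolishes that repression.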